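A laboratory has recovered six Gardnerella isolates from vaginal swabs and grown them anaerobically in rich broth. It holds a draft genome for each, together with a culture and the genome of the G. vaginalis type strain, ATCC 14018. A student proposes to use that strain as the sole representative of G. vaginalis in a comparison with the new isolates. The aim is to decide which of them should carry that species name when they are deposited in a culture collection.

A hurried decision to reject ATCC 14018 for its unusual metabolism would discard the very strain to which the species name is attached.

That metabolism matters when one strain stands for its species in fermentation profiling or cross-feeding. ATCC 14018 has a premature stop codon in the pyruvate formate-lyase gene and releases no detectable formate. UPII 315-A, like other Gardnerella, does release formate, which another vaginal anaerobe can consume. In such work, the relevant pathways must be shown to function in the chosen strain before its type status counts for anything.

This laboratory, however, is assigning names. A single stop codon has no meaningful effect on similarity across a whole genome, so the student's choice is correct.

Check the drafts for completeness and contamination, then calculate the average nucleotide identity of each to ATCC 14018 and to the type strains of the other Gardnerella species. Values above roughly 95–96% support membership of a species. Examine borderline isolates with digital DNA–DNA hybridization and a core-genome tree before naming them.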